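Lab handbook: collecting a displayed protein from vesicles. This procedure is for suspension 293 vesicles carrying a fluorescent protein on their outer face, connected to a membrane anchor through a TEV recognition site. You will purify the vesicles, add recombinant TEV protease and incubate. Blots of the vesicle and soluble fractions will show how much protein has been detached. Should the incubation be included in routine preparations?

The usual approach is to purify and then incubate, which fails for Cre linked through self-cleaving NS3 because cutting stalls in isolated vesicles. Here, fresh enzyme reaches an exposed site, so that limitation does not apply.

1. Purify the vesicles first, to remove soluble proteins from the medium.
2. Add TEV and incubate as its supplier directs, because this step performs the release.
3. Incubate a portion without TEV, to reveal any enzyme-independent shedding.
4. Separate and blot both fractions, to measure release.

Keep the incubation in the routine protocol.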